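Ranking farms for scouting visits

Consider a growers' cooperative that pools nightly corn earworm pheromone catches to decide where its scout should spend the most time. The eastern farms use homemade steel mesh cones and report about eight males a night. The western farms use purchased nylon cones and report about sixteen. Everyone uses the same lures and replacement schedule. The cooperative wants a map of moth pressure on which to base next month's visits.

Make the traps equally visible before comparing the farms. Commercial nylon cones are usually white, while steel mesh is dull gray, and males appear to home in on brightness as well as pheromone after dark. That difference could produce a twofold gap with no difference in moth numbers.

Give every farm the same design. For high catches, use wire cones with white cheesecloth tied separately around body and collector. Standardize the weave and layers, leave the entry route open, and change the fabric as it darkens.

To interpret older records, operate bare, wrapped and nylon cones together in several blocks, moving them nightly until each has occupied every position. Calculate each trap's proportion of its block's nightly catch, and compare those proportions alongside the totals. Do not borrow a conversion factor, since wrapping may add a modest amount or multiply the catch several times. Even local ratios apply only approximately to solitary traps.

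Draw the map and assign visits from the new, standardized counts. Spray thresholds established with unwrapped equipment need recalibration before use with those counts.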